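Can a buffer change the answer while everything appears to work?

When enzymes building iron-sulfur clusters are watched by mass spectrometry, they have to work in the liquid that is sprayed into the instrument. The customary ammonium acetate gives clean spectra but slows the building, possibly because acetate competes for iron or occupies an enzyme's substrate site.

When plant cell walls are stained, a salty buffer that suits one family of antibodies can leave others labelling faintly, probably by loosening their hold on wall sugars. The target then looks scarce. In both cases, an abundant ingredient chosen for one purpose impairs another, and the result passes for biology.

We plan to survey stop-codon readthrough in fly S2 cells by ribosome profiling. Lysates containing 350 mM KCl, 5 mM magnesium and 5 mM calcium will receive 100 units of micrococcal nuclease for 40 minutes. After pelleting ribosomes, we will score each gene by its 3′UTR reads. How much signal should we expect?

The nuclease, like the cluster enzymes and antibodies, must act in a concentrated medium picked for other reasons, so it may underperform. Here, though, a weaker reagent can mean more signal. Footprints in 3′UTRs happen to withstand salt while yielding to digestion more easily than coding footprints. High salt probably protects them by slowing cutting, and they can reach a fifth of mRNA reads. Assuming that salt had washed away everything non-translating would lead you to overcall readthrough. Not every laboratory sees this, so measure it.

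1. Digest portions of one lysate at 100 and 350 mM KCl, with 100 and 600 units at each.
2. Compare 3′UTR shares, which should fall with less salt or more enzyme.
3. Look for short fragments continuing past downstream stop codons, which argue against readthrough.
4. If you need reading frames, avoid high-salt digestion with this nuclease.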